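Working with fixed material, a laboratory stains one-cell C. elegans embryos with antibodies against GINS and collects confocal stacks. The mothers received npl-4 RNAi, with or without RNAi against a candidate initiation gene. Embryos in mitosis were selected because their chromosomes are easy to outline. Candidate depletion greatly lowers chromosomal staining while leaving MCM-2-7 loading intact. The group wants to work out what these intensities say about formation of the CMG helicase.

Every scored embryo was fixed in mitosis, a whole S phase after helicases first formed. As rough bookkeeping:

Mitotic signal ∝ CMG assembled × fraction retained until mitosis.

Reading this as assembly assumes that npl-4 RNAi keeps retention constant. Yet embryos lacking the activator SLD-2 recruit GINS and still reach mitosis with little CMG, for reasons that remain unsettled. A low product therefore cannot identify which term fell.

To separate the terms, measure at initiation. Replication starts on chromosomes still condensed from meiosis II, and unwinding opens them. Unwinding needs both assembly and activation, so either failure prolongs condensation. GINS recruitment needs only assembly. It follows that persistently condensed chromosomes lack GINS when assembly fails and carry it when activation fails.

Because fixed images give no durations, film tagged GINS and histone in the female pronucleus from the end of meiosis II, omitting npl-4 RNAi. Calibrate decondensation time and the chromosome-to-nucleoplasm GINS ratio against untreated, cdc-45 RNAi and mcm-10 deletion embryos. Verify normal nuclear GINS before concluding that assembly failed, and bound CDC-45 before concluding that activation did.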